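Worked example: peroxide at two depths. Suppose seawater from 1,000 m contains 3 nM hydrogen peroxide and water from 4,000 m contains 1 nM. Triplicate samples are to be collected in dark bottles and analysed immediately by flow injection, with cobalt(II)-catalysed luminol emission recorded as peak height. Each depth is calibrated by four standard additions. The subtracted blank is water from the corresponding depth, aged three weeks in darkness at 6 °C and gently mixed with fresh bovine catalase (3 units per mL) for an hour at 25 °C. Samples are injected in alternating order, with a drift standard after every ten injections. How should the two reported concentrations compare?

I'll start with the blank, because at these concentrations an error of half a nanomolar would noticeably change the ratio. Does catalase really remove peroxide at such low levels? Its action is first order in peroxide, and three conventional units per millilitre correspond to roughly 0.3 per minute. An hour gives about eighteen time constants, so even a severalfold loss of activity in seawater leaves very little. Dark ageing and gentle mixing give little opportunity to make more.

Could the catalase itself alter the light output, given that it is a haem protein present only in the blank? I estimate roughly a microgram per millilitre or less, which is a few nanomolar enzyme. That is small beside the cobalt catalyst, too little to bind a meaningful share of it, and left with almost no peroxide to act on. I don't expect an important offset.

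I also wonder about iron(II), which can drive luminol emission and would be present in fresh samples but oxidised in aged blanks. Standard additions would not correct that extra signal. To matter, it would have to mimic several tenths of a nanomolar peroxide. In ordinary oxygenated deep water, total dissolved iron is itself generally below about a nanomolar, and only a small fraction is iron(II). A hydrothermal plume or anoxic water could be different, but nothing here suggests either.

The remaining differences between depths are covered by the design, since each has its own calibration slope and blank, and alternating injections spread any drift evenly. I expect reported values close to 3 nM at 1,000 m and 1 nM at 4,000 m. The shallower sample should read about three times higher, a difference of about 2 nM, with greater relative uncertainty in the deeper value.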